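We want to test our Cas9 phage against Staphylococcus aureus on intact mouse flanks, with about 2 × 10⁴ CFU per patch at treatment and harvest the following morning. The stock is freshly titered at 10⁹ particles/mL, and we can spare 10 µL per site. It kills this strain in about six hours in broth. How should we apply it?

Most people would worry about having enough phage, but your figures give an ample MOI of 500.

I'd think about the delay between dosing and death. When a target has to synthesize the lethal agent, it needs working conditions throughout that delay, and an exposed surface may not provide them. Your bacteria need hours to make Cas9 and guide RNA and be killed, whereas a small drop of buffer dries on skin in roughly 15 minutes. Even at your dose, a sound construct can then do no better than a control, probably because dehydration stalls expression. Simply waiting for adsorption may not help.

Apply it in hydrogel. Choose a sterile, water-based one with no antimicrobial additives, and confirm that your phage and strain tolerate it. Shortly before dosing, gently mix the 10 µL into about 40 µL of gel. Dispense it onto the anesthetized mouse with a positive-displacement pipette, coat the whole patch, and let the animal recover alone without loose bedding. Prepare non-targeting and phage-free gels identically. Time how long a pilot site stays wet, and use more gel in all groups if it falls short of six hours.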